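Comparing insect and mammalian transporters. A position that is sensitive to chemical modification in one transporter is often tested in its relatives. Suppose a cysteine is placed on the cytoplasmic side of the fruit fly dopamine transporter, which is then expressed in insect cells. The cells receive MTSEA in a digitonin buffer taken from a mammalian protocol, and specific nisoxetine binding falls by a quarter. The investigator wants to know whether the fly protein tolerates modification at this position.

Tolerance can be judged only after the protein has actually been modified. If a quarter of the transporters reacted and each lost all binding, the measurement would look exactly the same. Although MTSEA is described as membrane permeant, millimolar concentrations outside a cell do not guarantee complete reaction inside it. Digitonin also acts through membrane sterols, which vary among cell types, so a borrowed dose may be inadequate.

The working dose is found in the insect cells themselves. Prepare a digitonin series running from zero to well above the borrowed concentration. At each level, apply 1 μM to 5 mM MTSEA for five minutes, wash, and measure specific binding. Uptake is unsuitable because permeabilized cells cannot accumulate substrate. Calculate inhibition as 1 − (binding with MTSEA/binding without MTSEA), using the same detergent level for both terms.

Select the lowest level that gives maximal inhibition while leaving ample binding in the reagent-free control, and check the parent construct there for background reaction. Tolerance becomes a reasonable interpretation when inhibition remains partial after leveling off with both detergent and reagent.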